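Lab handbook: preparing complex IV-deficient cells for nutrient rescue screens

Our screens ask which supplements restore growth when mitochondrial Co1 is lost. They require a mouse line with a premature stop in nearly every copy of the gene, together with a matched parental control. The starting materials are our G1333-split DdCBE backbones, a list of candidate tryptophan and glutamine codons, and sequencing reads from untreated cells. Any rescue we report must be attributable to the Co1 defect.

Settle the editor's orientation first. Assigning the halves by habit can leave enough intact Co1 to sustain growth and obscure a rescue.

1. **Mark the strand carrying the cytosine, which should follow a thymine.** In Co1, tryptophan targets lie on the heavy, noncoding strand and glutamine targets on the light, coding strand. This determines the construct.

2. **Order two TALEs for each flank.** Centre the target in spacers of 14–20 base pairs, avoiding other editable cytosines. The next step is not established for targets near the edge.

3. **Give G1333-C to the TALE that recognizes the other strand, and G1333-N to the one recognizing the target's strand.** For tryptophan, G1333-C goes on the light-strand TALE, and for glutamine it goes on the heavy-strand TALE. This probably turns the assembled enzyme towards the intended base. Build each monomer as targeting signal, TALE, deaminase half and uracil glycosylase inhibitor, starting at the N terminus.

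4. **Run the swapped version alongside it.** Sequence sorted cells at one week, because the rule has had little testing across cell lines.

5. **Rank the four pairings in the winning orientation.** Read the entire mitochondrial genome and mark down off-target sites above 5% heteroplasmy, which could confound the screen.

6. **Calculate precision.** Divide average non-target cytosine-to-thymine frequency by the parental average. This reveals scattered damage that the site threshold misses.

7. **Reduce expression if the ratio is well above one.** Place a hammerhead ribozyme after the stop codon and before the polyadenylation signal, join the monomers with T2A, or do both to approach background. Bacteria may need DddIA to tolerate plasmids encoding both halves.

8. **Recheck the target and repeat editing.** Budget about four rounds, possibly more with reduced expression. Sequence the final line before screening, so that its growth defect has a known cause.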